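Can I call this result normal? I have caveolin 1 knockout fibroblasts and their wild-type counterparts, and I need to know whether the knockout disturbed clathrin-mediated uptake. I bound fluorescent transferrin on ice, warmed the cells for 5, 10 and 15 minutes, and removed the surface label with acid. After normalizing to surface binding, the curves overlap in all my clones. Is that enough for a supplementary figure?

Best answer: Short incubations mostly report fast entry routes. That makes them poor at revealing glycosphingolipid missorting in cells without caveolae, which needs sustained loading (5 µM lipid for 3 hours at 37 °C, then a 1-hour chase). Your cargo is transferrin, though, and it enters through clathrin-coated pits within minutes, so your timing is right. Plot internalized signal divided by surface-bound signal against time, and report no detectable change. Labs disagree about the lipid defect, so test it directly if you ever make claims about lipid sorting.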